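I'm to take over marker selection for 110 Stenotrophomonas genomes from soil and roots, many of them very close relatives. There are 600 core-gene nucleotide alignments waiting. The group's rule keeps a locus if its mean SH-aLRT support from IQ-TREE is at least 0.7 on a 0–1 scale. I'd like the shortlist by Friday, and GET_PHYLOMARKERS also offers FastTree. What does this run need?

That 0.7 belongs with IQ-TREE. On genes like these, FastTree can give much higher supports, passing about nine loci in ten where IQ-TREE would pass half. I could end up barely filtering.

If time forces a switch, I must first score 30–50 loci with both programs on one scale and confirm that the same ones pass. Otherwise I'll run IQ-TREE with ModelFinder, `-fast` and SH-aLRT, divide each mean internal support by 100, and keep scores of at least 0.7. I'll check the fraction retained and report it with the program and cutoff.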